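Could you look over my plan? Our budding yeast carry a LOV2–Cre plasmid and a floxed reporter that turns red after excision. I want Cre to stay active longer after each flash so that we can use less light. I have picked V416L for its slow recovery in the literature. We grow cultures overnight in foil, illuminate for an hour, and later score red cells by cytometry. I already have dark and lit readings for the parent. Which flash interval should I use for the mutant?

Hold off on the interval, and assume for now that the mutant will recombine more in foil than the parent does. Recovery mutations often damage caging, and overnight growth lets irreversible excisions accumulate. Extra red cells could then pass for greater light sensitivity. Labs report mixed outcomes, so test this directly.

Build several slow candidates. Grow each alongside the parent, lit and unlit, with identical timing and temperature. Drop any that leak or fail to respond.

Measure maximum conversion under prolonged light, since plasmid loss can keep it below 100%. Report the dark fraction on its own, and calculate induction as (light − dark)/(maximum − dark).

Next, try periods of 10 and 60 seconds, with the light on for 10–50% of each. A slower variant should hold up better than the parent across long gaps, with the advantage shrinking as gaps shorten. An advantage that persists regardless suggests a more active enzyme.

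Choose your interval from those measurements. The fusion's active lifetime may change far less than the published LOV2 figure implies.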